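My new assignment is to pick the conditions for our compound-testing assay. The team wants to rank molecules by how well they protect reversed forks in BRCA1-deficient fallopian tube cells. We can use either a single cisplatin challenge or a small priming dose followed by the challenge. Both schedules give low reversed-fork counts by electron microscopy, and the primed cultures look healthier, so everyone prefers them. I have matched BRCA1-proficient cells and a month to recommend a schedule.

Most people would add mirin to the primed cultures, watch reversed forks come back, and declare the assay validated. I can't rely on that. MRE11 also acts in the competing pathway that leaves gaps behind forks. Mirin reduces the gaps one can detect and may reroute those forks into reversal. If priming has raised PRIMPOL activity, I could get a convincing rescue with little degradation to prevent, and we would rank compounds on the wrong property.

My first priority is to see degradation by another route. For both schedules I'll pulse IdU for 20 minutes, then CldU together with cisplatin for 60, and measure the IdU portion of two-color fibers. The single challenge is my positive control. It should take off around 30%, and mirin should block the loss.

Second, and equally important, I'll examine formation where forks are protected. My four microscopy samples will be the two schedules in deficient and proficient cells, with no mirin anywhere. Priming affects proficient cells less, so I'll plan enough repeats to catch a fall of a third or less.

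Third, I'll tally internal daughter-arm gaps on all grids, excluding any at the junction, and check that S1 nuclease shortens the fibers. Repriming could about double the share of gapped forks. If I later add mirin and that share falls, it is doing more than shielding regressed arms.

Fourth comes genetics. Removing PRIMPOL should reinstate degradation in primed deficient cells, and overexpressing it in proficient cells should give more gaps and less reversal.

I'll accept the primed schedule if it shows short tracts and low reversal that both recover with mirin. Full-length tracts, added gaps and reduced reversal in proficient cells would point to suppressed formation, and I would recommend the single challenge.

My report should say that fibers miss limited resection and that few lines have been tested this way. Rerouting is also unconfirmed, since mirin could just be stopping gaps from widening.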